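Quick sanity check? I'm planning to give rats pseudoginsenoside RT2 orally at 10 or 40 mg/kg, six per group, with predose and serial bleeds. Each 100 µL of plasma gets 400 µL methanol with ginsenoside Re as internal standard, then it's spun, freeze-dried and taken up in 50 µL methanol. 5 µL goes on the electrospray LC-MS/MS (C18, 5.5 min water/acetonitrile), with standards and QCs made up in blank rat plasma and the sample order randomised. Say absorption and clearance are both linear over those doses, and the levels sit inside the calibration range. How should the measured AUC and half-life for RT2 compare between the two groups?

With linear absorption and clearance, the 40 mg/kg group should have about four times the AUC of the 10 mg/kg group and the same half-life.

What could distort that is ion suppression. Methanol precipitation leaves phospholipids behind, you concentrate the extract twofold, and Re won't necessarily elute with RT2 and correct for them. To change your comparison, though, the suppression would have to differ systematically between the groups or along the time course. Both groups supply the same volume of rat plasma, processed identically, and your standards and QCs are in plasma too, so the typical suppression is already built into the calibration. Any uniform error left over would cancel in the AUC ratio and leave the terminal log slope untouched. Differences between individual rats mostly add scatter, and randomising the order keeps any build-up on the column from tracking dose or sampling time.

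So the simple expectation holds. You should see roughly a fourfold AUC, matching dose-normalised AUCs and similar half-lives, within the variation of six rats per group.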